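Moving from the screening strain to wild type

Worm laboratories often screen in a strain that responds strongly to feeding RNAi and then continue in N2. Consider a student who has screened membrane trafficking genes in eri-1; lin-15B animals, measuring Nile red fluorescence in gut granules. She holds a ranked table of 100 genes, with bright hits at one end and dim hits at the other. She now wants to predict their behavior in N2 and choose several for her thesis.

Her prediction should have two components: many effects that diminish, and a handful that point the other way. Diminished effects follow from gentler knockdown and from selecting extreme measurements. Those causes, modeled as simple shrinkage, cannot turn a convincingly dim hit into a very bright one. Yet such reversals can occur.

There are two plausible reasons. Sensitized strains silence genes in normally resistant cells, especially neurons, where a gene may counteract its own function elsewhere. In addition, losing some of a protein may have the opposite consequence to losing nearly all of it. The second reason applies even to genes expressed only in the intestine.

The student should first make reversals detectable. She assays both strains together at the same stage, using two-sided tests and keeping discordant results. Knockdowns of pgp-2 and glo-3 serve as controls that should dim both strains. For every gene and strain she calculates:

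effect = log2(RNAi signal / empty-vector signal of that strain)

She graphs N2 against the sensitized strain and draws the diagonal of equality and the two zero lines. Candidates appear at upper left and lower right, however good the overall correlation. Each hit is scored as retained, weakened, unresolved or reversed, with reversal requiring one confidence interval wholly above zero and the other wholly below.

Next she seeks the cause. After confirming each reversal independently, she checks its images for stunting, arrest or gut injury, any of which might alter dye uptake. She then weakens knockdown in the sensitized strain by mixing in empty-vector bacteria. If this reproduces the N2 direction, depth is probably responsible. If not, she compares silencing confined to the gut with silencing in neurons. A mutant allele or tissue-specific rescue should precede any claim about the direction of regulation.

These checks rest on reasoning and limited evidence. Neither mechanism is established, and batch differences or the sensitizing mutations themselves may play a part.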